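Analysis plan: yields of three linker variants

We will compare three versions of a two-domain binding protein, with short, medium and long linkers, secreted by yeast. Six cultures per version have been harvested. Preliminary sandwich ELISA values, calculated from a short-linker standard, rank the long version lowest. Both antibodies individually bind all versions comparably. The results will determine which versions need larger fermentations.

The primary outcome will be each version's concentration measured against its own standard. Standards will be purified from the same yeast process, quantified by A280 and run together in spent medium.

Comparable antibody binding does not establish comparable detection after capture, which may change distant epitopes. Severalfold errors are possible and can pass linearity checks. Since their occurrence here is unknown, we will report each standard's apparent-to-known concentration ratio on the short-linker curve. Preliminary values will be divided by this ratio only where it is constant across dilutions. Fermentation volumes will be decided after recalibration.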